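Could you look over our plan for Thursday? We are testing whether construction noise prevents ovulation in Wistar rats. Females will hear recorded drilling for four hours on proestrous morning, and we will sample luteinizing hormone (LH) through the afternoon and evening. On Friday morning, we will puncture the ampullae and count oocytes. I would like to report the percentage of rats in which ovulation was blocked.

Collect both oviducts intact, and confirm that controls have ampullary oocytes. Whenever an ampulla is empty, tease open the entire oviduct in buffered saline, recording oocyte number and position. Oocytes move onward, so a rat that ovulated early could have flat LH and empty ampullae, just like a blocked rat. Oocytes further down suggest early ovulation. Score "no ovulation detected by collection" only when both complete oviducts are empty, remembering that later ovulation remains possible. Evidence for early ovulation after stress is limited and comes from mice, so measure its frequency in your rats.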